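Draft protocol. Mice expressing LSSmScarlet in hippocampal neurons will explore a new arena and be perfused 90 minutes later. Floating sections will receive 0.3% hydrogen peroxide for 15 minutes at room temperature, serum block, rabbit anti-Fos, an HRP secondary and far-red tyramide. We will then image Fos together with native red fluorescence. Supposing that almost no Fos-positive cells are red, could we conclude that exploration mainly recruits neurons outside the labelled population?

Comments. The conclusion rests on the absence of a signal that must first survive the processing for a different one. In any such design, a marker destroyed along the way looks exactly like a marker that was never there.

In this draft the Fos signal is built up at the end, whereas the red protein has to endure every bath, including the peroxidase block. Any loss moves labelled, active neurons into the unlabelled category, producing the very result you describe. A few surviving red cells would be no comfort, as partial loss leaves the strongest expressers.

So you could not draw that conclusion. Although 0.3% is the gentle end of the customary range, 15 minutes in it can eliminate LSSmScarlet fluorescence, and the acid-resistant variants are no escape. Revise as follows.

1. Delete the peroxide step, and replace HRP and tyramide with a far-red conjugated secondary.
2. Wash three times for 5 minutes in PBS, and block for an hour in 5% normal serum with 0.3% Triton X-100 before adding anti-Fos.
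3. On a pilot section, image the same neurons before and after staining at identical settings, with a buffer-only section for comparison.
4. Divide background-subtracted intensity after by that before, and verify that dim neurons are still counted before scoring any overlap.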